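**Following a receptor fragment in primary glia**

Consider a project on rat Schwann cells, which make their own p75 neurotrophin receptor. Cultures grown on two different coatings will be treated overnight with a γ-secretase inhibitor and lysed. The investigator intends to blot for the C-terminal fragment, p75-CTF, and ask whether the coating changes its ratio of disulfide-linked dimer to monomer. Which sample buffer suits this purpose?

Reductant-free buffer is the default and should be kept whenever it gives clean lanes. Yet p75-CTF in cell lysates can run in this buffer as a dense smear with scant monomer, leaving no dependable denominator. In that event, begin with 1% β-mercaptoethanol, which appears to lift the smear without abolishing the Cys257-linked dimer.

Bring equal portions of one dimer-containing lysate to 0% and 1% final concentration. Heat them alike and separate them widely on a single gel, as reductant travels between lanes. The desired outcome is less smear with an undiminished band near 50 kDa.

Is this certain to work in Schwann cells? It is not, because success across expression levels, buffers and heating conditions is not established. The dimer's dependence on Cys257 can be relied on, as can the rule that only identically prepared samples are comparable. The 1% condition is something to try and verify. When it passes, apply it to cultures from both coatings, record the final concentration, and read their ratios against each other.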